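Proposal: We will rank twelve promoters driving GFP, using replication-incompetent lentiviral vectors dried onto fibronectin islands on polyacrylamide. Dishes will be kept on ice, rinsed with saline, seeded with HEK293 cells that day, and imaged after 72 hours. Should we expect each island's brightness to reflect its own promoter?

Review: Liquid will pass over a deposit whose position is never checked again. Lightly held material can leave when its liquid is changed, and then registers elsewhere. Enzymes held on mineral particles by a peptide, for example, survive ordinary washes but turn up in a releasing solution if poorly crosslinked.

Here even the saline may shift vector, although that mechanism is untested. Weak promoters beside strong ones would look too active, possibly changing your ranking.

Rinsing these arrays, before seeding or after attachment, can increase cross-contamination, whereas undisturbed vector stays largely in place. Please delete the rinse. Add cells gently at about 40% confluence, leave the dish still for 30 minutes at room temperature, and move it to 37 °C in the same medium.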